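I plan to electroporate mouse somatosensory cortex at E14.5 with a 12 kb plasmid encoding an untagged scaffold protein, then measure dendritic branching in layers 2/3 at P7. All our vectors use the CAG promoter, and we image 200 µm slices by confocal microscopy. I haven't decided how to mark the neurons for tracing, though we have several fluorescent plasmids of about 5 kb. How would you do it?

People often worry that expression will shut off after birth, but CAG stays active well beyond P7.

My concern is that you would infer the presence of a long molecule from the arrival of a short one. When an electric field pulls DNA through a mesh, compact molecules get ahead of bulky ones. Tissue probably sieves them too, so a mixture that is uniform in the pipette needn't be uniform where cells take it up.

Here the mesh is the ventricular wall. Your scaffold plasmid would mainly reach cells at its surface, whose offspring are born later and migrate closest to the pia. A small reporter would probably also reach older cells already leaving. You would trace some fluorescent neurons with no added scaffold, weakening any real effect on branching.

In E14.5 cortex, the larger plasmid is biased toward superficial neurons, and a deeper fringe expresses only the smaller. This is the reverse of what you'd predict from a large plasmid diluting out sooner. So build a reporter of about 12 kb, padding it with inert DNA, and make your control vector that length too. Run the preparations uncut on a gel to confirm similar supercoiling, and handle the stocks cold. Keep total DNA at or below about 4 µg/µL.

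Before tracing, pilot your reporter with an equally long one of another color, at equal molarity. Measure each soma's distance from the pia and compare the colors within each brain. They should coincide, with no deep band of single-colored cells.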